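Stray microtubules jut from the first meiotic spindle when the fission yeast motor Pkl1 carries a triple fluorescent tag. Growth and spore counts nevertheless look normal. That division possibly leaves less room for a weakened motor. In general, a tag approved under forgiving conditions may do harm where there is little in reserve.

Consider a typical submission to our protein facility.

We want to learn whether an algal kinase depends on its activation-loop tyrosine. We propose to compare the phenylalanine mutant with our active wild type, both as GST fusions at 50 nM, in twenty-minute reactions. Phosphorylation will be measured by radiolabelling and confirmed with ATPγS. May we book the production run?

The tag has been vetted only in the protein likely to be sturdiest. Wild-type activity is the equivalent of healthy yeast growth, while the mutant, like meiosis, may expose a hidden burden. A helpful tyrosine could then look indispensable. The match is imperfect, because a fusion partner might also support a fragile protein, so simply switching tags is no cure.

We can't say whether your enzyme is affected, as the evidence comes from a single plant kinase. Its conservative loop mutant loses nearly all activity with GST but remains active with maltose-binding protein, while wild type functions with both. Both of your detection methods reproduce that split.

Please expand the booking to six proteins: wild type, mutant and a kinase-dead control under each tag. We will remove the tag from part of each. Measure autophosphorylation and substrate phosphorylation at matched molarity in the linear range, and claim an in vitro requirement only if the mutant sits near the dead control in every format.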